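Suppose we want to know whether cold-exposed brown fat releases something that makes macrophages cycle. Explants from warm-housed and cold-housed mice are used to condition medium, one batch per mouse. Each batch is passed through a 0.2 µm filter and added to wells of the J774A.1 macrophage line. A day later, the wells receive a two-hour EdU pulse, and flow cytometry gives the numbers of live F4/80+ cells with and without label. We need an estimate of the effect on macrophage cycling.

Begin with how labelled events enter the count.

1. Let the gate contain N cells, of which a share w belongs to a given cell type. That type contributes N × w cells.

2. If a fraction p of that type makes DNA during the pulse, it contributes N × w × p labelled cells.

3. Add over all types and divide by N. The measured fraction is P = Σ(w × p), and each type supplies w × p / P of the signal.

4. For a gate holding macrophages (m) and dendritic cells (d), this becomes P = wm × pm + wd × pd. Thus P can rise while pm stays constant, if the dendritic cells cycle more or a faster-cycling dendritic population gains share. This is the concern in digests of cold brown fat, where monocyte-derived dendritic cells carry F4/80 and transcripts suggest that dendritic cells do most of the proliferating. There, the types must be separated before P is interpreted.

5. Now consider what is in these wells. The responding cells are a macrophage line, and the tissue contributes only filtered medium. No dendritic cells are present, so wd = 0 and wm = 1. It follows that P = pm, and the ordinary calculation measures what we want.

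6. Set the EdU threshold using cells that received no EdU. For each well, divide the live F4/80+EdU+ count by the total live F4/80+ count.

7. Average the wells that received the same batch of medium, because the donor mouse is the independent unit.

8. Estimate the effect as D = mean P for cold donors − mean P for warm donors. Its standard error is √(sc²/nc + sw²/nw), where s is the standard deviation between donors and n is their number in each group. Form a Welch confidence interval.

An interval wholly above zero supports greater cycling of these macrophages in medium from cold-exposed fat. No further identity markers are needed.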